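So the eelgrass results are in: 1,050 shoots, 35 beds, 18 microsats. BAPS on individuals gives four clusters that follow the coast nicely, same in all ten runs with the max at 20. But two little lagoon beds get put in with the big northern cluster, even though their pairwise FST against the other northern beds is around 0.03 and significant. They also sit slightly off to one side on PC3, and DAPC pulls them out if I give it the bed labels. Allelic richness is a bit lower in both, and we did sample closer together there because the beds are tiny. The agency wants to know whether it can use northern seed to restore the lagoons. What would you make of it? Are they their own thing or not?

My reading is that they belong to the northern group but have drifted a little, as small, partly enclosed beds often do. That fits the lower richness and PC3, and BAPS can easily absorb small groups at an FST of 0.03. DAPC adds little evidence, because it is built to separate the labels you supply.

Check for clones first, though, since closer sampling could produce the same pattern through repeated shoots of one plant. Find matching genotypes in poppr, allowing an allele or two for scoring error, and keep one per clone per bed. Then recalculate FST and rarefied richness, and run BAPS on the northern cluster alone, both by individual and by bed.

Run the whole clone-corrected set both ways too. A maximum of 20 makes the starting partition coarse, so all ten runs may have missed the lagoons. If clustering by bed gives a higher log marginal likelihood, raise the maximum for individuals, into the hundreds if needed, until their score matches or beats it and stops improving.

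If the FST difference disappears, it was mostly clonal sampling. If the lagoons still differ more than other northern beds do from each other, call them local subpopulations. Carrying just a subset of northern alleles would suggest drift, while common private alleles would suggest longer isolation.

I'd tell the agency that northern seed is a reasonable choice, ideally from several nearby, sheltered beds with similar salinity and summer temperatures. Microsatellites can't rule out local adaptation, so it should protect the surviving plants and include lagoon seed where some can be spared. If the lagoons are much warmer, fresher or saltier than the donor sites, compare both sources in small plots through a full summer before scaling up.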